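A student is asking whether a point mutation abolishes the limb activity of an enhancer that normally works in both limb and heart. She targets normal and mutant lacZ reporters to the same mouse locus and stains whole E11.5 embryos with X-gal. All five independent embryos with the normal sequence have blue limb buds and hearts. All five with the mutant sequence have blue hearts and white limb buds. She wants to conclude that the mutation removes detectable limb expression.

Question 1. Such embryos are usually scored intact. What is the weakness of doing so?

Answer. Liver activity can be missed, even in specimens that seem easy to read. The likely, though untested, explanation is that the liver is full of blood and sits right beneath the heart. Anyone declaring it inactive should first examine sections, especially for enhancers that stain the heart or are accessible in liver. Embedding must avoid xylene, which can wash out the blue deposit.

Question 2. Does that weakness threaten her conclusion?

Answer. No, because her claim is about limb buds. They are pale and project from the body, with no coloured organ in the way. The blue hearts would prompt sectioning if she were calling the mutant heart-specific, but the limb comparison holds whatever the liver is doing.

Question 3. How should she proceed?

Answer. She should use her existing scores, reporting whole-mount limb staining in 5/5 normal and 0/5 mutant embryos. This exceeds the two concordant embryos expected for targeted reporters, and the mutant hearts show that staining worked.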